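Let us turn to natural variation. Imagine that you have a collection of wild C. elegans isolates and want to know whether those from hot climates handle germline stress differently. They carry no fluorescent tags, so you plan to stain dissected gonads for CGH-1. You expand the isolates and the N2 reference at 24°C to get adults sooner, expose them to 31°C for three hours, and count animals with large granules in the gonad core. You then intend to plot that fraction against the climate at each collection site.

That plot could be flat because of your incubator. In the laboratory strain, growing up at 24°C all but removes the large core granules, whether or not a protein is tagged. The oocytes still make theirs, so the slides look convincing, and you might wrongly decide that the isolates are alike.

Accept the slower growth and raise everything, well fed, at 20°C from the moment it hatches. Choose mid-L4 larvae and let them mature there for 18–20 hours. Seal the seeded plates, lower them into 31°C water for three hours, and fix the gonads immediately, alongside unheated controls. Sort cores by whether granules are large, small or missing, disregarding the P granules on nuclei. N2 should come out overwhelmingly in the first category before you compare anything else.

Bear in mind that the mechanism is unknown and the evidence comes from a single laboratory. Wild isolates may behave differently, which you can test by rearing a few at each temperature. And if your claim concerns heat tolerance, count hatching embryos as well, because granules alone cannot tell you that.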